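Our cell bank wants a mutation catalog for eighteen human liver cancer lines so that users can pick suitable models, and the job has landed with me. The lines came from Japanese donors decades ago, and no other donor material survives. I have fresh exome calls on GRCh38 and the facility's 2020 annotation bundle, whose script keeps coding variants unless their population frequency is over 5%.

A population database can estimate its listed frequencies precisely while entirely omitting alleles that most people carry. Our script keeps every such omission, so I could end up advertising the donors' ordinary inheritance as cancer mutations. Lowering the cutoff would not catch a variant that has no entry.

Replacing the bundle is therefore my priority. I'll normalize the variants, then query current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Japanese panel, using East Asian values where appropriate. One value above 5% is enough to exclude a call. Failed lookups will read "no data" instead of zero. The Japanese panel alone would leave gaps too.

Tumor tissue pipelines can remove tens of percent more after upgrading. The size for cultured lines is uncertain, so I'll compare releases on unchanged calls with 100 × (new removed − old removed) / old removed.

Afterward I'll scan the exclusions for known drivers and check widely shared survivors in another Japanese resource. Allele fractions of 40–60% in most carriers suggest inheritance, although aneuploidy weakens that clue. Without donor normals, the catalog must say "putative somatic."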